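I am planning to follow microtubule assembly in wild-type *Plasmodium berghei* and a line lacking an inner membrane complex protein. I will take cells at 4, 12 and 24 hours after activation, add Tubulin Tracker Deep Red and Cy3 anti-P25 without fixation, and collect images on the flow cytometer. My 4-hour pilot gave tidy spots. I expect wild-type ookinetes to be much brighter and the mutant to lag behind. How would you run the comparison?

Each fluorescent image arises from dye entering a cell and then binding its microtubules. Entry works at 4 hours but apparently fails by 24, so your intact ookinetes will probably be dimmer than your zygotes, even in wild type.

Stain the 4-hour cells directly. At 24 hours, disperse clumps and set aside an untreated portion. **Expose the rest to 250 µg/mL lysophosphatidylcholine for 2 minutes and wash before staining.** Use PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Run the 12-hour sample both ways, since the barrier's onset is unknown.

Incubate with the tracker at 1:2000 and anti-P25 for 45 minutes at room temperature, handling both lines together, and gate on P25 and shape alone. Only some ookinetes will label. Report how many, and compare the lines among those cells. Between stages, compare patterns, because brightness cannot tell you polymer content. Confirm any mutant defect by fixed-cell immunofluorescence.

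This behavior has not been consistent across laboratories, so verify that treatment reveals peripheral staining that your untreated portion lacks.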